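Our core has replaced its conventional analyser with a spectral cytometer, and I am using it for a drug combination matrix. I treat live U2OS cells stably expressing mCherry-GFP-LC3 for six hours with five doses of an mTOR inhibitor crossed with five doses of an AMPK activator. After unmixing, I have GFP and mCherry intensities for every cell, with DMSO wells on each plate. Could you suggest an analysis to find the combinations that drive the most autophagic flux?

Build two heat maps, one for each fluorophore. Lysosomal acid quenches GFP, but mCherry is then digested and can drop nearly as far within six hours. A ratio would cancel that shared loss, however clean your unmixing, and could favour combinations that deliver LC3 without degrading it.

1. Repeat the matrix alongside U2OS cells expressing mCherry-GFP without LC3, which reveal nonspecific fluorescence changes.
2. For each line and fluorophore, calculate F = treated median / same-plate DMSO median.
3. Calculate R = F(LC3 line) / F(control line).
4. Map 1 − R(GFP) as autolysosome formation and 1 − R(mCherry) as degradation. Positive values mean activation, and negative values mean inhibition.
5. Set thresholds from DMSO variation over at least three independent runs.

Shortlist combinations by formation, then look for accompanying degradation, since the two maps may peak at different doses. Confirm your choices by LC3 immunoblotting with and without bafilomycin A1.

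Experience with this reporter differs between labs, so check in your cells that starvation lowers both signals and that bafilomycin largely prevents this.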